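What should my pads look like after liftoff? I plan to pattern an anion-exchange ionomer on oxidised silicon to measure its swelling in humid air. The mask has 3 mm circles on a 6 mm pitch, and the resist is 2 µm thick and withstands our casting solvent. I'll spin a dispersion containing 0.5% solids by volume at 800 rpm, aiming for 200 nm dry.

That may depend on a thickness you haven't listed, which is the depth of the coating before it dries. Liftoff needs a break between what stays and what goes. With a dilute liquid, that break probably forms best when the walls poke through early, while everything is still runny. Low walls remain flooded, and the solids can knit together above them.

In your case, 200 nm divided by 0.005 is 40 µm of liquid over a 2 µm step. I would suspect ragged circles, flaps and some missing pads, all easily blamed on poor adhesion. It is only a suspicion, because the experience behind it is modest and concerns a different ionomer, Nafion.

For that material, the recommended start is 15–20 µm of resist, roughly a hundred times the dry film, so that evaporation leaves a separate pad in each well. Ten times the dry film shouldn't be assumed enough for yours either. Make one coupon with a compatible resist of 15–20 µm and another as planned, and check that both strip after your bake. Count lost and connected circles, and profile their edges. If wall height matters, the deep wells should give more intact pads. They may also hold more liquid, so measure the film inside them and adjust the dilution to reach 200 nm.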